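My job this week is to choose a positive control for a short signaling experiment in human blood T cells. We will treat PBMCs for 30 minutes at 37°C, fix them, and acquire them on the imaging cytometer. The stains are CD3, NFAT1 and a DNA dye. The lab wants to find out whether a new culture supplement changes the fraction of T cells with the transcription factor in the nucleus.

Most people would reach for PMA with ionomycin and expect little from PMA by itself. I paused over that because this is an early signaling measurement. When the target is NF-κB, the expectation is wrong: half an hour with 50 nM PMA produces IκBα loss and p65 phosphorylation across essentially all T cells, with no ionophore present.

Our stain is for NFAT1, though. It enters the nucleus after calcineurin dephosphorylates it, and calcineurin needs a rise in calcium. The route from protein kinase C to IκB kinase offers no substitute for that. The conventional control is therefore the right one, and ionomycin is its essential ingredient.

I'll prepare a tube with 50 nM PMA and 1 µM ionomycin in calcium-containing medium, alongside vehicle and supplement tubes from the same donor. For focused, single CD3-positive cells, I'll score how closely the NFAT1 image matches the nuclear image, using the two controls to place the gate. Then I can read the supplement samples against that gate in the normal way.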